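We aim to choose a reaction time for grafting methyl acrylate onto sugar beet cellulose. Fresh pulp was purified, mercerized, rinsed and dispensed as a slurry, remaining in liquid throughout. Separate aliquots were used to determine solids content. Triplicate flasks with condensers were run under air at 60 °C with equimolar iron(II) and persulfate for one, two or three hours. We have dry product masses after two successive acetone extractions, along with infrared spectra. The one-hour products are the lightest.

Such weight gains arise as polymer chains grow from accessible sites on cellulose, so they reflect both access and reaction time. When mercerized fiber has been dried and then used directly, access can be so poor that a day's soak is needed before other conditions can be judged. This pulp stayed wet from purification to reaction, so there is no drying to reverse. We will analyze the time series as it stands.

1. Starting dry mass will be the slurry mass multiplied by its solids fraction.
2. We will confirm that the second extraction removed nothing further, and that the band near 1735 cm⁻¹ grew relative to ungrafted, mercerized pulp.
3. Percent grafting for each flask will be 100 × (extracted dry mass − starting dry mass) / starting dry mass.
4. We will plot every flask against time and estimate the differences between times with confidence intervals.

A reliably lower value at one hour will be read as incomplete reaction. We will adopt the shortest time beyond which further heating adds no useful gain.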